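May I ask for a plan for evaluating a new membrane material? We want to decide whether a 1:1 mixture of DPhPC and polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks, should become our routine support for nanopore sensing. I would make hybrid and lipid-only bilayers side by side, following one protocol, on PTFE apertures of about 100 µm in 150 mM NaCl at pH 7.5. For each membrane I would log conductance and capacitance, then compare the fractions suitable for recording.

Your verdict will depend on the oil in that shared protocol. A hexadecane/silicone oil pretreatment gives tight DPhPC membranes and leaky hybrids, so the comparison would appear to condemn the copolymer. Both membranes seal with 4% hexadecane alone, which makes it the fair common choice.

Set aside chambers and films without silicone contamination. A good lipid seal cannot certify this, and although small residues may not matter, avoiding them costs little. Give every aperture one drop of 4% v/v hexadecane in pentane, followed by about two minutes of evaporation. Spread the hybrid from a 5 mg/mL pentane solution, 1:1 by weight, and make the DPhPC membranes as you normally would.

Score each membrane before introducing pores. A reasonable pass mark is less than 10 pA at 100 mV, provided the capacitance shows a bilayer and not a plug of oil. Should the hybrids still leak, try again with new film and a cleaned chamber, keeping the DPhPC control alongside. Base your decision about the material on membranes prepared with hexadecane alone.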